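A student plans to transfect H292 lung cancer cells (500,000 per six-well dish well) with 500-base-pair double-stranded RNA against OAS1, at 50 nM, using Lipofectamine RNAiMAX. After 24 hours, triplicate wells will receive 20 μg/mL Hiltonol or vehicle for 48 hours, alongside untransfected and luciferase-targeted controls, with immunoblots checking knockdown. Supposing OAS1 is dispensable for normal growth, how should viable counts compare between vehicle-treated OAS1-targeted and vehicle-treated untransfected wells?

The length of this RNA matters more than its target. Lipid delivery of an ordinary 21-base-pair siRNA can cost some viability, but usually only a little. A 500-base-pair duplex, however, looks like viral RNA to a mammalian cell. RNAiMAX will deliver it to endosomes and cytosol, where it can activate TLR3, MDA5, RIG-I, PKR and the OAS–RNase L pathway, causing interferon release, translational arrest and apoptosis.

Could the dose be too low to matter? At roughly 330 kDa, 50 nM is about 16 μg/mL, far above what normally triggers these responses on transfection. H292 cells would need broadly defective RNA sensing to escape, which is unlikely, and losing OAS1 would leave the other sensors working. The vehicle wells will therefore already have received a strong Hiltonol-like stimulus.

Expect substantially fewer viable cells in the OAS1-targeted vehicle wells than in the untransfected ones, even though OAS1 is dispensable. A length-matched luciferase duplex should cause a similar drop, and the blot may show poor knockdown or even more OAS1, since it is interferon-inducible. I would switch to two independent 21-base-pair siRNAs at about 10 nM, with matched non-targeting and lipid-only controls, and confirm that baseline viability holds before adding Hiltonol.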